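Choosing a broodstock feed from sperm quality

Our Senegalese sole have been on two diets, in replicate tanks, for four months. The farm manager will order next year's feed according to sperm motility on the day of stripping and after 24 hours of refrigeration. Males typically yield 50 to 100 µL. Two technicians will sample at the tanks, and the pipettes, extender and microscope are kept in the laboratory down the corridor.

1. Take the modified Leibovitz extender to the tanks and start each 1 mL syringe with 200 µL, reaching the tip. Sole milt can rarely be stripped free of urine, which harms undiluted sperm within minutes. With dry collection, differences in handling time could hide or mimic a diet effect.
2. Massage the testes, work the milt along the ducts and catch each drop in the extender, mixing gently. Accept drops with urine, because they hold usable sperm and the technicians would sort them differently.
3. Read the total afterwards and deduct 200 µL. Add extender until it equals four times the milt, so that all males are stored alike.
4. Carry the tubes over ice and keep them at 4°C to slow deterioration.
5. Score promptly and again at 24 hours, using triplicate activations of 1 µL in about 20 µL of seawater, read at 30 seconds.
6. For each diet, give the share of samples still motile and their motility, since many may reach zero. Tell the manager that motility alone does not establish fertility.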